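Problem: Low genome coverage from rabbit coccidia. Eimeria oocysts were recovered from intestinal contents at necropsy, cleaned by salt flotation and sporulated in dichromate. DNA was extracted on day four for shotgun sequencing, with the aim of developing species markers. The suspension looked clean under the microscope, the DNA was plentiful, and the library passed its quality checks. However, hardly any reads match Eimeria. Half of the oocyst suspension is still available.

Likely cause: The oocysts were extracted too young. Rabbit and bacterial DNA probably survives cleaning and takes weeks to decay. Absorbance ratios cannot reveal it, and further sequencing mostly buys more foreign reads.

Remedy: Keep the remaining oocysts in 2% potassium dichromate at about 21°C, with agitation, until about five weeks after harvest. Do not freeze them, since that should halt the decay. Nuclear coverage can rise by tens of times over fresh material, with most of the gain coming well after sporulation. Organellar DNA stays a minor share. Then wash out the dichromate, bleach if desired, and break the oocysts with 0.5 mm glass beads, starting with three 30-second bursts. Extract the DNA and check the mapped fraction in a shallow run.

Verification: Classify the unmapped reads you already have, because a distant reference also lowers mapping. The timing rests on limited evidence from E. tenella and may differ for rabbit species. Extract a small aliquot weekly, measure parasite nuclear copies per nanogram by qPCR, and proceed when the value levels off.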